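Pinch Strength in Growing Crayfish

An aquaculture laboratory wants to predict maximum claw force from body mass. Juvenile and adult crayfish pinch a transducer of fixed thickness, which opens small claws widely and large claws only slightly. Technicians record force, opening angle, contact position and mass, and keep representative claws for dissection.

A wide opening need not be a disadvantage, because the angle of greatest force may change during growth. Juveniles could be near their optimum while adults fall short of theirs. A single correction curve could then lower an exponent that ought to rise.

Test several transducer thicknesses within each size class, fit force-angle curves using claw anatomy, and check whether the optima vary with mass. Calculate peak force as geometrically standardised force divided by f, the fraction of maximum on that class's curve, and then fit the scaling line. A shift in crayfish is a possibility to test, and could run either way.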